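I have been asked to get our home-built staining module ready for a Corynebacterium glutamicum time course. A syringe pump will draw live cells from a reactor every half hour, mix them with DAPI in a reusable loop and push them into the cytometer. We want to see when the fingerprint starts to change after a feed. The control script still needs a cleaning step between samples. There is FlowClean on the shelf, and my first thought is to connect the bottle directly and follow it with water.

Each fingerprint will come from cells stained in a loop that has just held the previous sample, cleaner and rinse water. The wash can therefore enter the result. On the OC-300, neat or 10% FlowClean slightly alters live Kocuria rhizophila fingerprints despite two rinses, probably through protease in lingering droplets. There, 1% avoids the change and cleans about as well as 10%, while neat cleaner is no better than water for some species.

My loop and organism need their own check. I will split one culture, read a background water blank, and run a few sample and blank pairs under each of three washes: water, 1% FlowClean and neat FlowClean. Carryover is (blank concentration − background) / preceding sample concentration. The water-washed samples supply my reference fingerprints. Even the dilute wash leaves roughly 1–4% on the OC-300, so I need my own figure before interpreting small populations.

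I will script 5 mL FlowClean plus 495 mL ultrapure water through the whole path, followed by two ultrapure rinses, and keep it if fingerprints match the reference and cleaning is close to the best of the three.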